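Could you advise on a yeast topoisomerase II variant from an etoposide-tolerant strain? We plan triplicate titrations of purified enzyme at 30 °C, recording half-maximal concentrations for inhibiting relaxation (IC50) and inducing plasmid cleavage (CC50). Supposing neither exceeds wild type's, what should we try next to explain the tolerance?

Each CC50 is defined by that enzyme's own maximum, and a falling reference can disguise a loss. In virus-free influenza reporter assays, extra polymerase can improve a normalised ratio while actual output drops, because the reference drops too.

Your reference is the cleavage plateau, so you could wrongly clear the enzyme. Bacterial variants can resist poisons through a collapsed plateau despite normal IC50 and even lower CC50. For yeast, that is a suspicion to check.

Return to the gels, confirming saturation, matched enzyme and DNA, and comparable drug-free activity. Express linear and nicked products separately as percentages of input DNA, subtract each enzyme's drug-free baseline, and compare plateaus across replicates. A markedly lower plateau would support resistance. Call the variant sensitive only if both height and potency are preserved.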